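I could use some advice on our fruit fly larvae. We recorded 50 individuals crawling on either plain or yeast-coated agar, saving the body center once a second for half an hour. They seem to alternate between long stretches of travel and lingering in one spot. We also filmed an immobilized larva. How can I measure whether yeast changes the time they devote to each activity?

I would segment the tracks with a hidden Markov model using Student's t emissions. That choice matters most. A lurch or misplaced centroid can fit neither state, yet a Gaussian may favor one by thousands to one and invent a switch. Taking logs does not reliably prevent this, whereas heavy tails keep such frames from dominating.

1. Derive velocities from the positions. Set r = 1 when successive velocities satisfy v₁·v₂ < 0, and otherwise set r = 0. Leave out turning angle, which is erratic when a larva barely moves.
2. Compute speed and acceleration magnitude, using |v₂−v₁|/Δt ordinarily and |v₂+v₁|/Δt when r = 1. In worms, these features correlate during dwelling, so look for that in your larvae.
3. Form the vector x by applying asinh(value/noise) to both, with noise levels from your immobilized larva.
4. Assign each state a mean μ, covariance C and reversal probability p. Its emission is proportional to pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/ν)^(−(ν+2)/2), with ν = 5, S = C(ν−2)/ν and q = (x−μ)ᵀS⁻¹(x−μ).
5. Lock the switching probability at Δt/τ. Begin with τ = 86,400 s, an evidence threshold that still allows minute-long bouts, or try 300 s for quicker changes. Events lasting a frame or two will be missed.
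6. Fit a single state, then duplicate it with slightly different speeds.
7. Run forward-backward and update p, μ and C as posterior-weighted moments. Repeat to convergence with C pooled and transitions locked, which stabilizes the fit and restrains individual frames.
8. Make one unconstrained pass for separate covariances and transition rates.
9. Scramble the frame order and refit. One state should dominate. Also vary τ and report its effect on durations.
10. Compare occupancy between surfaces using common state definitions. Fit larvae individually too, since yeast might simply slow their travel.

The evidence for Gaussian fragmentation is qualitative and comes from one worm setup, so check some labeled bouts against your videos.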